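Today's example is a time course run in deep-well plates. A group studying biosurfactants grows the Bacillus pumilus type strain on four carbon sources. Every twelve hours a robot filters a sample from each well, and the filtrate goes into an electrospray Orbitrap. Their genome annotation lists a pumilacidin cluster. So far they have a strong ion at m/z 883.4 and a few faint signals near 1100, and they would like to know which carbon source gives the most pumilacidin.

Every well contains the same type strain, and the only evidence that it makes pumilacidin is a gene annotation. That should catch your eye, because this strain can have the cluster and show no product. If you integrate those faint signals, you may be ranking background, however good the analyser is.

So first add wells of an isolate already shown chemically to produce pumilacidin, and preferably a few other isolates. Then rescue what the robot throws away. Pumilacidins mostly remain with the cells on the filter, and that strong filtrate ion fits bacillibactin, a widespread iron scavenger. Wash the cells with 50% acetonitrile plus 0.1% trifluoroacetic acid and inject the wash separately. Search around 1050–1150 for homologues 14 Da apart, checking blanks, adducts and fragments.

Suppose the producer works, but the type strain stays blank across media, times and fractions. Verify it by protein fingerprint, report no detection under those conditions, and compare carbon sources using the producer. Few strains have been examined, so you must measure each new one yourself.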